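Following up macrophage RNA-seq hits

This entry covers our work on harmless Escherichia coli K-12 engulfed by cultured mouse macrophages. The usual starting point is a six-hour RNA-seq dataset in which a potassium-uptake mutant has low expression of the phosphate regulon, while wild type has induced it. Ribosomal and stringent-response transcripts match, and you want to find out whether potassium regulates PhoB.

Check first that the mutant can induce an unrelated gene. Quiescence mimics specific repression, and matching transcript proportions do not demonstrate synthesis. The evidence comes from only one species, so test your strain.

1. Confirm an anhydrotetracycline-inducible fluorescent reporter in both strains in broth. Constitutive fluorescence is unsuitable because it outlasts activity.

2. Pulse separate wells at one and six hours, including vehicle controls. Start with 300 ng/mL for two hours. The early pulse verifies delivery, and the late pulse tests the state you sequenced.

3. Divide cells above the vehicle threshold by all independently labeled bacteria in each replicate. Compare with simultaneous wild type, because responders may be a minority. Without a wild-type response, draw no conclusion.

4. Plate parallel wells, because killed bacteria cannot respond either.

5. Record quiescence if viable mutants respond only early. Pursue PhoB or compartment differences if they also respond late, since a general shutdown then cannot explain the result.

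6. Test potassium supplementation and complementation separately. Rescue points to shortage, but does not establish control of PhoB.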